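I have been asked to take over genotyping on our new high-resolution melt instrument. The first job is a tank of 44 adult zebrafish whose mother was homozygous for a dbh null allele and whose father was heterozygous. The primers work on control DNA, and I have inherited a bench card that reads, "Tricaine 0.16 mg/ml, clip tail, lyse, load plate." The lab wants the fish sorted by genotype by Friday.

Before thinking about melt curves, I need to consider who is in this tank. About half should be dbh−/−, and such adults often die after the dose on that card. They survive 0.08 mg/ml. I cannot recognize them by eye, so everyone gets the weaker bath, beginning with fish number one. If I waited for trouble before diluting, the warning would probably be a dead mutant.

I will add 4 ml of buffered 4 mg/ml stock to 196 ml of system water. Each fish goes in alone, and I cut once it has rolled over and ignores a light pinch, with its gill covers still beating steadily. Induction may drag, so I will book extra time and leave the concentration alone. Any fish that keeps reacting goes back uncut until I have talked to our vet. The others go directly into fresh water, with checks tonight and tomorrow.

This dose rests on one lab's experience, so I will log recoveries and genotype any casualties. I should also warn whoever breeds these fish that homozygotes sometimes die around mating.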